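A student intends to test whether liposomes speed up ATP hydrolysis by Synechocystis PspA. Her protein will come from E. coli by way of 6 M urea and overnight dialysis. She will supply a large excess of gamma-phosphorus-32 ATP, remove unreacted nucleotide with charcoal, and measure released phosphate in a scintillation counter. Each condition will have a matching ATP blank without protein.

**When would she need to extract PspA that had received no ATP?**

She would need to if her conclusion depended on small amounts of unlabeled ATP or ADP. Refolded PspA can show both by LC-MS/MS without any being added.

**Could such traces add to her counts?**

No. Only phosphate from her labeled ATP registers. Stray nucleotide from any source is invisible and barely dilutes the excess substrate.

**How should she proceed?**

She should keep her plan, subtract each protein-free blank, and compare rates with and without liposomes.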